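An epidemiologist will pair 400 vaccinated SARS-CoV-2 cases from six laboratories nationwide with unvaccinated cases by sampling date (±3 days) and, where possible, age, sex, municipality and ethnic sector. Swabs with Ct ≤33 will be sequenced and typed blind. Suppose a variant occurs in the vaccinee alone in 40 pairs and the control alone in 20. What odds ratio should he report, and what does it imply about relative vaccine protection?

A matched comparison of infected people asks whether vaccination shifts the mix of lineages. If the vaccine protects equally against all of them, a discordant pair is equally likely to have the variant in either member. Concordant pairs do not contribute, so the matched odds ratio is the ratio of the two discordant counts.

Separate transmission clusters could imitate a shift if, for example, one variant outbreak among vaccinees supplied many pairs. Here, however, cases come from six laboratories nationwide and are matched on date and, where possible, municipality and sector, so partners largely face the same circulating lineages. Small chance clusters would favour either member. Explaining an excess of 20 pairs would take a large outbreak, or several leaning the same way, that bypassed the matched controls, and nothing described suggests that.

He should report an odds ratio of 40/20 = 2.0, with an approximate 95% confidence interval of 1.2 to 3.4 and a two-sided exact McNemar p of about 0.013.

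This indicates that the vaccine protects less well against detected, sequenceable infection with the variant than with the comparison lineages. The fraction of risk remaining after vaccination is about twice as large for the variant. Since everyone studied was infected, the ratio does not give absolute effectiveness: 95% protection against other lineages would correspond to about 90% against the variant, whereas 70% would correspond to about 40%.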